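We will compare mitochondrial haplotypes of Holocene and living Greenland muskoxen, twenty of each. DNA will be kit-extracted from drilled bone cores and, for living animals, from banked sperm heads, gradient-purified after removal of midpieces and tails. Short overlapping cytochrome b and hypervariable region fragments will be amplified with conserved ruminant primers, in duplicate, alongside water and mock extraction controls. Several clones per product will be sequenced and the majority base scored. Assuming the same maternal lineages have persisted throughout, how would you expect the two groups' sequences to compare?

Let's count the templates going into each PCR. In bone, cells began with hundreds to thousands of mitochondrial genomes per nucleus, so even after degradation, mitochondrial fragments should greatly outnumber any single nuclear locus.

A sperm starts with far fewer, roughly a hundred at most and possibly almost none, and its mitochondria sit in the midpiece, which we are removing. If purification is about 99% effective, we keep somewhere between essentially zero and one mitochondrial genome per head. Meanwhile every head retains a whole nuclear genome, and ten nanograms of DNA supplies roughly 3,000 of them.

That matters because ruminant nuclear genomes contain old insertions of mitochondrial sequence, called numts. Each insertion covering our target contributes about one copy per head, so the usual mitochondrial advantage of hundreds to one falls to parity or, more likely, reverses. Conserved primers and short amplicons are well suited to amplifying these copies. We can't say which fragments have an amplifiable numt, but where one exists it will probably dominate. Elsewhere we may get residual mitochondrial sequence or no product. Blanks will stay clean, duplicates will agree, and majority scoring will endorse the nuclear copy.

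We should also consider deamination in the bones. At roughly a percent of cytosines, it could produce occasional false transitions, but the same error should rarely recur in independent PCRs. Our duplicates largely handle that, whereas numts can differ reproducibly by several percent.

So even with unbroken maternal continuity, we should expect the groups to look different. The bones should give authentic haplotypes, while the sperm heads will probably give divergent nuclear sequences or mosaics across fragments, mimicking lineage replacement. We should use blood, muscle or hair from the living animals, ideally checking the same males against their sperm-head sequences. Conflicting overlaps or cytochrome b stop codons would expose numts, although an intact reading frame would not exclude them.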